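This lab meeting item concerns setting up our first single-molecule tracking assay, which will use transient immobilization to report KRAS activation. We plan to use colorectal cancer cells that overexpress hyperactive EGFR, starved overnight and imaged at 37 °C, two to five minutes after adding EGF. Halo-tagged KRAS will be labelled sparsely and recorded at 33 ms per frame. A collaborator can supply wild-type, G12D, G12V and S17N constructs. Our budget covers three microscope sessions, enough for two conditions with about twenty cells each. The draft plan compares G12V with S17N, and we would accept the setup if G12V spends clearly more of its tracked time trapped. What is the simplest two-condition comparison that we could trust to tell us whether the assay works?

G12V against S17N looks like a clean on/off pair, but the microscope reports stopping, so I need to ask what else could stop each protein.

G12V is largely GTP-loaded and should pause in effector complexes and nanoclusters. S17N binds effectors poorly, yet it is dominant negative because it holds nucleotide weakly and clings to exchange factors such as SOS. Two to five minutes after EGF, these cells should have abundant SOS recruited to EGFR at the membrane. S17N could therefore be trapped on receptor complexes while inactive, although results on this differ between labs. A working assay might then show little difference, and I could not distinguish that from a failed setup.

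Would G12D help? Swapping it for G12V leaves the doubtful negative control in place. Comparing either mutant with stimulated wild-type is also weak, because both would be active.

Wild-type with and without EGF is more attractive, since the construct, expression and labelling stay the same while activation changes. My concern is the baseline: starvation removes serum ligands but may not silence overexpressed, hyperactive EGFR. An EGFR kinase inhibitor in the unstimulated dishes should reduce both GTP loading and SOS recruitment without adding a condition. Some stimulated wild-type pauses could also reflect SOS binding, but there the encounter leads to activation.

Sparse labelling limits tracking mix-ups, and stuck dye should contribute similarly to both groups. Frames of 33 ms will miss very brief pauses, but whether enough remain detectable is exactly what this pilot should test.

I would use wild-type Halo-KRAS in starved cells, comparing EGFR inhibitor without EGF against vehicle plus EGF at two to five minutes. Run both conditions in every session, treating cells rather than tracks as the observations. Confirm by phospho-ERK in parallel dishes beforehand that the treatments really separate pathway activity.

I expect a higher trapped fraction with EGF in all three sessions. I am moderately confident of that, and more confident that this comparison will be easier to interpret than one relying on S17N.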